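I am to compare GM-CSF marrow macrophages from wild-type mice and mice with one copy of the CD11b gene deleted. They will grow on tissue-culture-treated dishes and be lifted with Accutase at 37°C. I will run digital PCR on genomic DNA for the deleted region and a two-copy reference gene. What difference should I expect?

Unequal yields needn't concern me, since the reference gene corrects for input.

I do pause at a digestion coming before a measurement of abundance. Delicate components can disappear in preparation, as when a yeast protein visible in clusters goes missing from the granule pellet, probably released during lysis. Warm Accutase similarly reduces CD11b staining on these macrophages, probably by proteolysis. For intensity, I would use ten minutes at room temperature and scrape.

But that loss matters only if my answer depends on surface protein. I am counting gene copies, which trimming the cell's exterior cannot change. I'll harvest warm as planned, extract DNA, and expect target-to-reference ratios near 1 for wild type and 0.5 for the deletion carriers.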